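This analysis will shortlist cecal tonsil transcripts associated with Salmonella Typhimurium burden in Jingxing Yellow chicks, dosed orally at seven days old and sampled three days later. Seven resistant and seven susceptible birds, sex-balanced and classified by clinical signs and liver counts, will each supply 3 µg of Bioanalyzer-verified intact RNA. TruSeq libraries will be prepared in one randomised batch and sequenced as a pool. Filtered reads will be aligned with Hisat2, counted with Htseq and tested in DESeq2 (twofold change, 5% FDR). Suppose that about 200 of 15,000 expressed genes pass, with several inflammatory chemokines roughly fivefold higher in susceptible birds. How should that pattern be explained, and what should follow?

The obvious reading is that susceptible chicks carry more Salmonella and have more inflamed cecal tonsils, with chemokine transcripts raised through local induction and the arrival of inflammatory cells.

Technical bias could undo this only if it affected the two groups differently. Length, GC content and mapping efficiency influence a gene's counts, but they act much alike on that gene in all fourteen birds and largely cancel from its fold change. Intact RNA, equal inputs, one randomised batch and pooled sequencing leave little opportunity for a bias that follows phenotype. With only about 1.3% of genes passing, DESeq2 also has a broad, stable background for normalisation. Residual technical differences could not plausibly produce fivefold increases across several related genes.

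The biological reading therefore holds. We will rank the roughly 200 genes by effect size and adjusted P value, examine pathway enrichment, and prioritise the chemokines for RT-qPCR against liver counts in independent birds. They will be reported as transcripts associated with higher burden, which is what the shortlist requires.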